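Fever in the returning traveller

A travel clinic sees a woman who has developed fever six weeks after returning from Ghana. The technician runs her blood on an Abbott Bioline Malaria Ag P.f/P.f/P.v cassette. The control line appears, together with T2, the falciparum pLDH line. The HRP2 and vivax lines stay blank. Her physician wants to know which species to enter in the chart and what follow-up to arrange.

The correct entry is "malaria positive, species unresolved". Most P. malariae and P. ovale infections appear to give exactly this pattern, probably because their pLDH shares epitopes with the falciparum enzyme. Even writing "presumed falciparum" can leave an ovale patient without relapse prevention. Collect a dried blood spot, then treat promptly under national guidelines, covering possible falciparum. Identify the species by four-species PCR or expert microscopy, and recall her for assessment if it is ovale. Because reports of this cross-reaction vary between laboratories, each clinic should compare its own cassette patterns with PCR.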